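Anyone counting structures on fly nerve endings might expect fixation to hold them all in place. On certain clock neurons, however, the thinnest outgrowths disappear, probably because their membranes are inadequately stabilised. Real differences between groups can disappear with them.

Preparation can also create a finding. Sudden acidification for DNA imaging makes fixed nuclei smaller, by an unknown mechanism, so their contents seem unusually crowded. The shared pattern is that a handling effect gets credited to the specimen.

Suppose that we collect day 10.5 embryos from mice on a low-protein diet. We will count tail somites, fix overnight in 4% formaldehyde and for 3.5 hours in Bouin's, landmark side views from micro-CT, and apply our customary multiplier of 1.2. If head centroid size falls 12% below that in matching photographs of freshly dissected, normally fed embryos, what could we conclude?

Again, a treatment lies between the living specimen and its measurement, and can leave its own mark.

| Case | Treatment | Tempting inference |
|---|---|---|
| Nerve ending | Fixation | Few outgrowths |
| Nucleus | Abrupt acid | Compact DNA |
| Embryonic head | Bouin's | Diet restricts growth |

As with the nucleus, contraction alone could explain the result. Bouin's can cause a linear loss of 26–27%, outside the commonly assumed 10–20%. A normal head would then read 0.735 × 1.2, or 88% of its fresh size, matching the supposed deficit.

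Replace the multiplier with division by 0.735. Because evidence from other laboratories is mixed, confirm that factor in both diet groups by measuring the same embryos before and after processing. For new litters, consider formaldehyde–glutaraldehyde for both groups. It loses about 2–8%, but test shape separately, since scanning in air can spoil it even when size holds.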